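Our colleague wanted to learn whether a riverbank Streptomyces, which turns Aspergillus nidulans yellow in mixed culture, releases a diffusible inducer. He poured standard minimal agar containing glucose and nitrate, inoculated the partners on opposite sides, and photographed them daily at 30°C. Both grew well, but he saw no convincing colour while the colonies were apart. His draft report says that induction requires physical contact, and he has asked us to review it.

The conclusion is premature because the fungus was fed across the whole plate. Even minimal medium supports mycelium so dense that induction barely shows. More biomass probably means less inducer per cell, so an underdosed colony can appear to need contact. He should repeat the work with a sparse fungus, as follows.

1. Make the bulk agar without any added carbon or nitrogen. Use 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. This is the change that matters most.
2. Cut two opposing 15 mm wells, varying their separation between plates.
3. Fill one with Aspergillus minimal agar containing 1% glucose, 10 mM nitrate and any supplements the strain needs.
4. Fill the other with M79 agar at pH 7.2, containing 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre.
5. Put 1 µL of fungal spores at 5 × 10⁶/mL on the first plug and 1 µL of bacterial spores at 5 × 10⁸/mL on the second. Include fungus-only plates to check for starvation pigment, and resist enriching the base.
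6. Incubate at 30°C for about seven days. Look for yellow in the thin growth facing the bacterium before contact, with the far side uncoloured. If it is weak, reduce fungal density further.
7. Exclude unseen hyphal contact by enclosing the bacterium in dialysis tubing, expecting paler colour.
8. Cut 1 cm squares across both colonies and extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Compare absorbance at 400 nm with orsellinic and lecanoric acid measured by LC-MS.

Support for this design is qualitative, comes from one pairing, and does not separate density from direct nutrient effects. Running his original plates alongside will show whether it helps his isolate. A positive would not establish signalling at a distance in the riverbank itself.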